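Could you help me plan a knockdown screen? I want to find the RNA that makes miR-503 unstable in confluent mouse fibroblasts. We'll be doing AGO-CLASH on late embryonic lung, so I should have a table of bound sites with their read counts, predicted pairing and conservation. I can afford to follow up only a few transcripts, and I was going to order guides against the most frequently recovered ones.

Keep the rare sites too. Among conserved, well-paired embryonic sites, read numbers poorly predict degradation in fibroblasts. Enrich with a miR-503 probe, filter for conserved seed and extensive 3′ pairing, and choose the three expressed sites with the most negative 3′ binding energy. That ordering is workable, though not proven better. Labs get different results with counts, so see where known triggers fall in your table, and weigh counts too if they perform well. Then screen by CRISPRi, expecting mostly negatives, and confirm hits by deleting the site with and without ZSWIM8.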